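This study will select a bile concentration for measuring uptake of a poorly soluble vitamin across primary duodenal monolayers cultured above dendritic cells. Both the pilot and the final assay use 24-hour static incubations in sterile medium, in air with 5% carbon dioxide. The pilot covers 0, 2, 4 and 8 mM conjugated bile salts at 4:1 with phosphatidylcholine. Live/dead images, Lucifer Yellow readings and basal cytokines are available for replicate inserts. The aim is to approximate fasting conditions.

Dose selection will follow a conventional tolerance analysis. Bile-only wells can mislead when the final model contains live commensals under apical hypoxia, because bile and bacteria can then offset each other's damage. This assay is sterile and aerobic, so the bile-only wells already represent the conditions of use, and injury in them will exclude a dose.

Permeability will be calculated for each insert as basal volume × basal concentration / (area × time × apical concentration). Viability will be the live fraction of stained cells, with image fields averaged within each insert. A normal brightfield appearance will not count as evidence of survival.

Each dose will be compared with the same donor's 0 mM inserts. Acceptance margins for permeability, viability and cytokines will be fixed from control replicate variation before the treated inserts are examined. We will select the dose closest to 4 mM that meets all three margins. We will then confirm that the barrier holds with the vitamin and its vehicle present before interpreting uptake.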